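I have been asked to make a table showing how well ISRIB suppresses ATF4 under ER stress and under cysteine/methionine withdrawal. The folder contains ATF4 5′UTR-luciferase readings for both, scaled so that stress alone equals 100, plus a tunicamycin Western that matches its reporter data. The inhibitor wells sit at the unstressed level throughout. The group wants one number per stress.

My only protein evidence comes from ER stress, and I cannot borrow it for the starvation row. In starved cells, reporter induction can vanish while ATF4 is only partly reduced. The scaling also obscures how weak that induction may have been, so I will retrieve the raw counts and check fold changes first.

Then I need a new run covering untreated, starved and tunicamycin conditions, all with and without ISRIB. I will take luminescence and Western samples together so that timing cannot explain a mismatch.

Each readout gets its own (S − I)/(S − U), where S is stress alone, I is stress with ISRIB, and U is untreated. I will flag any value whose denominator is close to the replicate noise.

That means two numbers per stress, with the Western supporting any statement about protein. An intermediate starvation band would not mean bad compound, provided tunicamycin is blocked. I cannot substitute a correction factor, because the gap is known only from one cell line and dose, and its size is unmeasured.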